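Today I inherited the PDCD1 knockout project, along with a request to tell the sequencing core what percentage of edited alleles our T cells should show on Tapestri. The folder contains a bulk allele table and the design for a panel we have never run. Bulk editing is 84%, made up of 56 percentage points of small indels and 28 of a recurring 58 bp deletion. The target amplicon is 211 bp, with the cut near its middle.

Both primers can still bind the deleted allele, but that does not mean it will be called. It yields just 153 bp, and deletions beyond about 40 bp can go missing from short droplet amplicons, possibly because each cell supplies too few reads of them. Quoting 84% could therefore overpromise. I will subtract the long deletions and tell the core to plan on about 56%, the small-indel frequency alone. Support for this discount is slim, so I will split one sample between bulk and single-cell sequencing and drop the discount if the 58 bp peak holds up.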